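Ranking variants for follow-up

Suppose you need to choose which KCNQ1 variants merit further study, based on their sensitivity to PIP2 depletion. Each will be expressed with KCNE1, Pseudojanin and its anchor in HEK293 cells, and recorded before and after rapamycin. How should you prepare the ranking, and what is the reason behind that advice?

1. Give every variant matched dead-enzyme controls. Pseudojanin plus anchor almost eliminates KCNQ1/KCNE1 current before rapamycin, which ratios overlook. This requires 5-phosphatase activity, but whether slight PIP2 depletion, substantial lipid loss or secondary changes explain it is unresolved.
2. Select by fluorescence and retain low-current cells, or you will hide the loss.
3. Compare uninduced current divided by capacitance at one fixed time after break-in, because results vary across labs and channels.
4. Where baselines match, rank by ratios against time-matched controls. Where active is lower, report that loss and treat ratios as describing residual current only.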